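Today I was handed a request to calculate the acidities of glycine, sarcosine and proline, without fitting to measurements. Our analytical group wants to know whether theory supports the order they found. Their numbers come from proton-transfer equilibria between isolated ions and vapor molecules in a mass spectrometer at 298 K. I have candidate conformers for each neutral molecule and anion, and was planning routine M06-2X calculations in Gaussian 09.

Do these anions need any special solvent settings? For unfitted aqueous pKa values with UAKS cavities, I would worry about electron density extending into the continuum, and would choose D-PCM with `ICOMP=4` to compensate. But these equilibria were measured in the gas phase. My calculation has no dielectric and no cavity for charge to escape from, so the routine plan stands.

I will optimize the conformers with M06-2X/6-311++G**, leaving out `SCRF` altogether. The diffuse functions stay, because the anions still have extended electron clouds. For the neutral molecules I will use the nonzwitterionic forms, which these amino acids favor in isolation. Frequency calculations will confirm the minima and supply thermal corrections.

The acidity is then ΔG = G(A⁻) + G(H⁺) − G(HA), with the standard gas-phase proton free energy of −6.28 kcal/mol at 298 K and 1 atm. A smaller ΔG means a stronger acid. The proton term cancels between compounds, so I can compare differences directly with the measured equilibria. I will flag any nearly tied pair as unresolved.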